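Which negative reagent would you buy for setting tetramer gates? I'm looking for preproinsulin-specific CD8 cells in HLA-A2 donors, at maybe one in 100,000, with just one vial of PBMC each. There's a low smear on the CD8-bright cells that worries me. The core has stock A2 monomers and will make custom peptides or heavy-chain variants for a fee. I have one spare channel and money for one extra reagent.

I'd buy a stock wild-type A2 tetramer carrying an irrelevant peptide, such as HTLV-1 Tax or HIV Gag for uninfected donors. Your smear is probably CD8-mediated binding, and the control needs an intact CD8 site to reproduce it. A CD8-null heavy chain would look misleadingly clean, and a custom TCR-blind variant isn't reliably blind to every receptor.

Put it in the spare channel in the same tube, at the same concentration and with a similarly bright fluorophore. Count only cells that are preproinsulin-positive and control-negative. Sticky cells will fall on the diagonal, which is more informative than copying a threshold between colours, and you avoid splitting the vial.

Titrate both tetramers on expendable PBMC first, and spin out aggregates before use. Pretreat with 50 nM dasatinib for 30 minutes at 37°C to improve low-affinity staining, add tetramers before anti-CD8, and exclude dead cells, CD14 and CD19. If the pilot shows scattered false positives that the control misses, use the channel and money for preproinsulin tetramer in a second colour instead, and require double staining.

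Acquire the whole sample and report event counts alongside frequencies. A million CD8 cells will give only about ten events, so fix your gates before comparing donors.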